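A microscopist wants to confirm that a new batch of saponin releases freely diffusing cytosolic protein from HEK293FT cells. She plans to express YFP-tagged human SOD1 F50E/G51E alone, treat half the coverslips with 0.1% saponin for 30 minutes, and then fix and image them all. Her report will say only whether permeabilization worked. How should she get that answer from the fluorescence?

Start with what contributes to the signal. An intact cell gives background B, mobile fusion M and retained fusion R, so its intensity is U = B + M + R. Saponin opens the plasma membrane and lets a fraction f of the mobile pool escape, leaving S = B + (1 − f)M + R. The fractional loss is then (U − S)/(U − B) = fM/(M + R), which approximates f whenever R is small.

The choice of protein might give one pause. Overexpressed without a tag, F50E/G51E is about as detergent-insoluble as A4V by 48 hours. Anyone reading its presence in a pellet as recruitment must first fractionate it alone beside wild type and an aggregating standard, and seek independent evidence of association if it runs high.

Here, however, the construct is the human YFP fusion expressed alone, which does wash out. R is small, and no conclusion concerns a detergent pellet, so imaging is sufficient.

She should image both sets at identical settings, take B from untransfected cells, and accept the batch if treated cells remain attached and lose nearly all their signal.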